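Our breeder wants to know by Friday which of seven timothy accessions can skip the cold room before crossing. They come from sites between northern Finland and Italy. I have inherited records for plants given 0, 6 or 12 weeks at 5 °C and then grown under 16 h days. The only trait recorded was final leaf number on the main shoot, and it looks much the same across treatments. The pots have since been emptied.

Can these records clear any accession? I don't think so. Timothy can head weeks earlier after chilling, or depend on it entirely, with hardly any change in leaf number. Friday's answer has to be "undetermined", along with a plan to measure flowering itself.

I will chill fresh vegetative plants in short days at 5 °C for 0, 2, 10, 12 and 15 weeks, longest treatment first so that all finish together. Known northern and southern checks go in too. Then everything gets about 100 days at 18 °C under 16 h light. I am tempted to hurry things with 20 h, but that can make northern types flower unchilled and hide their requirement at 16 h.

I need each plant's heading date, a count of those that never head, and the percentage of generative tillers, with main and side tillers kept apart. A jointed stem can still have a vegetative tip, so I will dissect doubtful ones.

An accession can skip the cold without penalty at 16 h only if its unchilled plants head as quickly and completely as chilled ones, and do so again in a repeat.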